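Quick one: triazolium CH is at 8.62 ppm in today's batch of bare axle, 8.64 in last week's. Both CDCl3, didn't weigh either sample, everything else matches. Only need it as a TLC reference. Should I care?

No, it's fine to use as your TLC reference. A difference of 0.02 ppm is ordinary variation for a triazolium CH in CDCl3, and with everything else matching you have good evidence that both batches are the same compound.

That proton is fairly acidic and hydrogen bonds to its counterion, so it tends to wander more than the rest of the spectrum. Two everyday differences would account for it:

- Concentration is the likeliest, since neither sample was weighed and ion pairing and aggregation change with dilution.
- Water content varies between samples and solvent bottles, which slightly alters the hydrogen bonding.

Neither affects its use on a plate, so there's no need to rerun the spectrum or repurify. A real change of counterion, such as iodide to hexafluorophosphate, would usually move that signal by several tenths of a ppm or more.

For the reference, dissolve roughly 1 mg in 0.5 to 1 mL of dichloromethane or acetone and keep it in a tightly capped vial. Spot lightly and include a co-spot with the reaction mixture, because triazolium salts can run differently with loading and with other salts present. If it streaks or sits on the baseline, try 5 to 10% methanol in dichloromethane.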